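If I made knockout mice, I'd assume that several weeks was ample time for a deleted receptor's influence to fade. Apparently it isn't always. Vitamin A in normal feed switches on a brain vessel protein, Stra6, and plenty is still there long after its receptor is removed, perhaps because the protein lasts.

My other reading concerns phages, the viruses of bacteria. Two purified stocks with identical genomes can inhibit quite different ranges of strains if they were raised in different hosts, possibly through chemical marks on their DNA. The mechanisms needn't be related, but in both cases an influence survives separation from its source.

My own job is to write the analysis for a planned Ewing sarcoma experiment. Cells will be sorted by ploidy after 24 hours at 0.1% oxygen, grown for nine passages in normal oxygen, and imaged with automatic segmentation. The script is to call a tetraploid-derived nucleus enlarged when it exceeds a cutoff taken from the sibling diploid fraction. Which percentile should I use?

Any percentile would define normal using cells that were themselves treated. Restoring oxygen removes the source, as deleting the receptor or purifying away the host does, without necessarily removing its influence. Here the influence can actually become more visible with time. The evidence is limited to one line, but its post-hypoxic diploids develop nuclei much like the tetraploids' within six to ten passages, whereas unexposed diploids don't change. My cutoff would rise with them, and I'd report hardly any enlargement.

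So I'll request never-exposed diploids, sorted and passaged in parallel, and use their 95th percentile. Both exposed fractions will be scored as test samples, each with a median ratio and a proportion above the cutoff. I'll also ask for images of every fraction just after sorting, to establish which ones move, and for DNA cytometry at passage nine before my script calls any of them diploid.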